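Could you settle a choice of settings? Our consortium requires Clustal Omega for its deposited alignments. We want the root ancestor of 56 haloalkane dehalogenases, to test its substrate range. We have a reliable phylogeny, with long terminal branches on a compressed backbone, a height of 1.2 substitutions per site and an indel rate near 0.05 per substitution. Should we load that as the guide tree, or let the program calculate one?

You are choosing between accurate outside information and a program's quick substitute, with success measured at just one point. It is natural to expect the accurate version to win. A chain of computational shortcuts, though, can turn a truer starting point into a mixture of gains and losses, so what matters is where the losses land.

For this program and this kind of family, simulations put them near the root. A narrow substrate range might then reflect wrongly inferred residues, and you would take it for ancestral specialisation.

Let Clustal Omega calculate its own guide. The correct tree improves most of its reconstructions but worsens the deepest, as it does for PAGAN, and there is no established explanation. Load yours only if you later want a shallower ancestor. The reconstruction itself should always use your reliable phylogeny, with the alignment untrimmed.

Even unguided, Clustal Omega isn't the strongest option at this depth. If the consortium allows supporting analyses, add MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to recover roots better, and PRANK with your tree supplied, since that program does benefit. Compare the three ancestors before synthesis, and regard any active-site position on which they differ as unresolved.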